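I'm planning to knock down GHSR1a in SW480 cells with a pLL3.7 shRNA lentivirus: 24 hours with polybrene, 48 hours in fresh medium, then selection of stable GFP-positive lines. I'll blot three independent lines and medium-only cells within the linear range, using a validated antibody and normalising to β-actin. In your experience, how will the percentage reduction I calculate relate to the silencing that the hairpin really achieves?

If I imagine this percentage turning out wrong despite clean blots and even actin, I look first at what separates the lines from the medium-only cells besides the hairpin. They have been through polybrene, integration, GFP expression and selection, and the comparison credits any resulting change in GHSR1a to silencing.

I doubt that the transduction itself contributes much. Polybrene exposure and the acute response to virus should be long past by the time stable lines have expanded. To mimic a strong knockdown, the vector would have to lower this receptor persistently by something like half, and I see no particular reason to expect that.

Selection deserves more thought, because SW480 is heterogeneous and a single clone could start with unusually little receptor. That could noticeably distort one line, but three independent lines are unlikely all to deviate strongly in the same direction. If losing the receptor slows growth, expansion could also favour cells with weaker silencing. The blot would still correctly describe those surviving lines, though it could understate the initial effect.

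I also wonder whether GFP-positive cells might have stopped making the hairpin, since pLL3.7 drives the two from separate promoters. They are on the same provirus, however, so selecting for GFP should enrich well for hairpin expression. This is unlikely to leave enough unsilenced cells to dominate the lysate.

With a validated antibody and both bands in the linear range, I would expect your percentage to be a fair estimate of the protein knockdown in those lines, without a large bias in either direction. Calculate it as 100 × (1 − the line's GHSR1a/actin ratio divided by the control ratio), and allow roughly 10 to 15 percentage points for blot imprecision. It need not equal the fall in mRNA. A non-targeting pLL3.7 line selected in parallel would strengthen the attribution to the hairpin, but I would expect it to resemble your medium-only cells.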